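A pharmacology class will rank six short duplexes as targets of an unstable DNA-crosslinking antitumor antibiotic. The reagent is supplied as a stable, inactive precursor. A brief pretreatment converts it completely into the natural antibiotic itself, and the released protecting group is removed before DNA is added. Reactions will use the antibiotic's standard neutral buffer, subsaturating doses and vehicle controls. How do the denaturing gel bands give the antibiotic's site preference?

Each duplex ends up either crosslinked or uncrosslinked, so the share converted is the crosslinked intensity divided by the sum of both intensities. Below saturation, a larger share marks a better site for whichever molecule reacted. A stabilized reagent can mislead when that molecule differs from the natural product or works under different conditions. Here conversion finishes before DNA arrives, so the natural antibiotic does the crosslinking in its standard buffer. No surrogate comparison is needed. Multiply each share by 100, check the vehicle lanes, and report the ranking as the antibiotic's own.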